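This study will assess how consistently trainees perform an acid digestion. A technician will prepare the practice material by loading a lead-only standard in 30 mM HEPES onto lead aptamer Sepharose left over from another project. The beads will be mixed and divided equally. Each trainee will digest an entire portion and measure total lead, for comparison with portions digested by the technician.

Loading in HEPES causes trouble when retention is taken as evidence of aptamer recognition, or when lead must be separated from cadmium and cobalt. Control DNA also holds lead in this buffer, and those metals are not resolved from it. Here the standard contains only lead and the whole sorbent is digested, so lead counts equally wherever it is bound. The buffer need only allow retention, which HEPES does.

The technician will drain and thoroughly mix the loaded beads before weighing out portions. Lead in the drained liquid will be subtracted from the amount applied to estimate the loading. Unloaded beads and reagent blanks will be digested alongside the practice material.

The reference value will be the mean blank-corrected lead per gram in the technician's portions. Each trainee's recovery will be calculated as 100 times their blank-corrected value divided by that reference. Consistency will be reported as the relative standard deviation across trainees.

No control DNA cartridge or change of medium is needed, and the beads will be loaded in 30 mM HEPES as proposed.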